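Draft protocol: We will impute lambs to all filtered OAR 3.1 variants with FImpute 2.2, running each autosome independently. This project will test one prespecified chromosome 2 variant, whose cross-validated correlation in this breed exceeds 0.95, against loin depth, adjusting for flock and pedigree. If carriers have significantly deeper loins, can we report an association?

Comments: Family structure is the obvious worry, but the model accounts for it. Imputing everything also means entering regions where abundant variants rest on scanty markers, probably too few to separate haplotypes. These yield poor genotypes, and one can abort a whole FImpute chromosome. That may well happen to your chromosome 10.

To change your answer, however, the damage must reach the genotype being tested. Yours is accurately imputed in a separate job, and the adjustments use no imputed data. You could report the association, though it wouldn't establish causation.

1. Run the imputation with the inputs as drafted.
2. Extract the chosen variant from the chromosome 2 output.
3. Fit the planned model, and report the effect with its confidence interval.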